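Molecules often borrow contacts or stability from whatever lies beside them, so a test pared down to the obvious essentials can underrate them.

Immunologists meet this when shortening peptides. Leaving just two residues ahead of the core that sits in the presenting MHC molecule can blunt the T cell response, although the core is untouched. The discarded residues possibly help hold the peptide in place.

In gene regulation, a mutant of the fusion protein EWS/FLI may scarcely activate a DNA repeat cut out of its promoter, while driving the whole promoter well. Adjacent factors possibly make up for its weakness. Both tests keep the recognised site and lose its setting.

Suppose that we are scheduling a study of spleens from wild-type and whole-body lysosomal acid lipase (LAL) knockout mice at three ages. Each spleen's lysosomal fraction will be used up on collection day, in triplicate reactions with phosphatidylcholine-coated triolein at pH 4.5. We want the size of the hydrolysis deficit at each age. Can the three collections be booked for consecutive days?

Here too the target is kept and its setting lost. Triolein stands for the core or repeat, and negatively charged lysosomal phospholipids for the flanks. LAL is known to need these lipids, and with phosphatidylcholine alone, knockout liver can show about 100% of wild-type activity because other acid lipases remain. Spleen may not be masked so completely, but we risk spending every sample on an understated deficit. Leave time for a pilot first.

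1. Prepare 300 µM triolein with either 45 µM phosphatidylcholine or 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) plus 17 µM bis(monoacylglycero)phosphate.
2. Test both on spare spleens of each genotype, with and without the LAL inhibitor Lalistat 2 at 20 µM.
3. If the charged emulsion widens the gap, book the collections using it, and reserve phosphatidylcholine alone for questions about other lipases.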